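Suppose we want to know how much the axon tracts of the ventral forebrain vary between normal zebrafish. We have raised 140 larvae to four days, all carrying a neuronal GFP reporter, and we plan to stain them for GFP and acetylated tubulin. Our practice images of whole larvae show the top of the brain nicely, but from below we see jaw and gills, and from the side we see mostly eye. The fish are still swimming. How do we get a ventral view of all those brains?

Fix the anesthetized larvae in 2% trichloroacetic acid, or TCA, because that choice lets you skip dissection. With the customary paraformaldehyde, you would spend roughly twelve hours freeing these brains with forceps. TCA precipitates proteins without cross-linking them, which is probably why an enzyme can then loosen the whole batch.

Make the fixative in PBST, meaning PBS with 1% Triton X-100, and leave the larvae in it overnight at 4°C. Wash in PBST, then rock them in 1 mg/mL collagenase in PBS for 10 to 20 minutes. When they start coming apart, or at 20 minutes, wash again. Now swirl them gently in a dish of PBST. The bodies crumble, the eyes drop away, and you collect whole brains to block and stain.

Rehearse with a few larvae, since nobody can promise you a yield, and check that the stained tracts are unbroken. Both of our antibodies work after TCA, but any others need checking against paraformaldehyde controls. Judge by fluorescence, because bright-field anatomy will look indistinct.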